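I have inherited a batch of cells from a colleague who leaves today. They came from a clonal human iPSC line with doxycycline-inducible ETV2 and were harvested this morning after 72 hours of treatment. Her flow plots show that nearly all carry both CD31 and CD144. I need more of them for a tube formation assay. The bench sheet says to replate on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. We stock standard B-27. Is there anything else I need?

Insulin lowers endothelial purity when it is present while ETV2 alone is converting pluripotent cells. That is why those three days call for a nearly confluent layer in plain DMEM/F12 with doxycycline, and why standard B-27 stays out of that step. My cells have already finished induction, and the flow plots confirm their conversion. What they need now is growth, for which this supplemented medium is appropriate. I will use our B-27, replate as the sheet says, and check the count and both markers after two days, before setting up the assay.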